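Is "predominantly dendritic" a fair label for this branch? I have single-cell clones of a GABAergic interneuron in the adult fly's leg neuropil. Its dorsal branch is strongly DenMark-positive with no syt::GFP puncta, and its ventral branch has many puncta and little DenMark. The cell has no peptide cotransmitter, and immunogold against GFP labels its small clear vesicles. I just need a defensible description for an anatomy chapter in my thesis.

Peptides and classical transmitters are stored in different vesicles, and the two pools can occupy different branches of a neuron. A missing vesicle signal is therefore informative only for the pool that the reporter follows. This causes trouble in peptidergic cells, where syt::GFP can largely accompany dense-core vesicles. An arbor can then look blank despite making clear-vesicle synapses, and you would need nsyb::GFP, peptide staining and ultrastructure to resolve it.

Your cell has no peptide cotransmitter, and your immunogold places the reporter on small clear vesicles. The ventral puncta thus show that you can detect the relevant pool, and you can read the markers in the ordinary way.

Go ahead and call the dorsal branch predominantly dendritic and the ventral branch predominantly presynaptic. Show both at the same imaging settings, and state that the assignment rests on DenMark and syt::GFP distribution. "Predominantly" is the right strength, because light microscopy cannot exclude every isolated synapse. You do not need another reporter cross for that claim.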